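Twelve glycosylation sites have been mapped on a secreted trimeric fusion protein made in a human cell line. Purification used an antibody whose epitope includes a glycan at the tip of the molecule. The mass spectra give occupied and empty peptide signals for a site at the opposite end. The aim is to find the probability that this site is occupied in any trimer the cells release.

Let p be that probability. Suppose occupied copies of the site are recovered with probability a and empty copies with probability b. Measured occupancy, the occupied signal divided by occupied plus empty signal, is then

m = ap/[ap + b(1 − p)].

For a partly filled site, m equals p only when a = b. The antibody recovers whole molecules, so if distant vacancies accompany a defective epitope, a exceeds b. The resulting inflation can be around 20 percentage points or more, and replication leaves it intact.

Since m alone cannot reveal a/b, we need a purification that brings this ratio near one. Express the protein with a tag, capture it through that tag, and isolate trimers by size exclusion, confirming their size on a native gel. Report this material's occupancy as the estimate of p, naming the route.

Support for the size of the bias is limited, and its direction can depend on the antibody. To check yours, divide at least two independent harvests between both routes, analyze them identically, and compare each site's difference with its variation between harvests.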